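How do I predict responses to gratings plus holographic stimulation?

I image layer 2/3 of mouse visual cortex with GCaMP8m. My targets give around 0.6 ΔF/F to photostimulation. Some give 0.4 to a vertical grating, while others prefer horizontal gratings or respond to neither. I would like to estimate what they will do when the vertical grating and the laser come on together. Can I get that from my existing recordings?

You can make a provisional estimate, provided you split the cells by tuning. In barrel cortex, neurons well driven by the sensory stimulus reach about the sum of their separate responses, while untuned and oppositely tuned neurons fall roughly 0.1 ΔF/F short. One shared correction for inhibition would therefore underrate your best cells, and simple addition would overrate the remainder.

On separate trials, use the area under the ROC curve (AUC) between orientations to assign preference. Score responsiveness as 2 × AUC − 1 for grating versus blank. For strongly vertical-driven cells, predict the light response P plus the grating response S, which is 1.0 here. For the others, predict P + S − D, or about 0.5 for a silent cell if D is 0.1.

Neither the pattern nor its size is assured in another area with another indicator. Interleave laser, grating, combined and blank trials, then compute D = P + S − C for each class, where C is the combined response. If the pattern carries over, D will shrink towards zero as responsiveness rises.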